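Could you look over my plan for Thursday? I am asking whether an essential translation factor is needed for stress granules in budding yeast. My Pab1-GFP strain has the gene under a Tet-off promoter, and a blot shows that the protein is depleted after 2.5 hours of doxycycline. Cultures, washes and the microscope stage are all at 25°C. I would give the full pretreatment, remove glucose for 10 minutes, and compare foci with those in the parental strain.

Pretreatment becomes a worry when a protein is switched off by something like an hour at 37°C, which can weaken granule formation in its own right. Your cells stay at 25°C, and 2.5 hours of doxycycline is compatible with granule assembly. Go ahead with the full depletion.

1. Grow both strains with and without doxycycline, diluting them so that all four cultures are in mid-log phase at harvest.
2. Save an aliquot to verify that day's depletion by blot.
3. Divide each culture between glucose-free and glucose-containing washes, keeping its drug concentration unchanged.
4. Take pictures at 10 minutes, staggering the samples so that none sits waiting.
5. Code the files and score 100 or more cells per condition. Collect three independent replicates.

For each culture, subtract the percentage of fed cells with foci from the percentage of starved cells with foci. If doxycycline reduces that value substantially more in the Tet-off strain than in the parent, the factor is needed, directly or indirectly, for normal assembly.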